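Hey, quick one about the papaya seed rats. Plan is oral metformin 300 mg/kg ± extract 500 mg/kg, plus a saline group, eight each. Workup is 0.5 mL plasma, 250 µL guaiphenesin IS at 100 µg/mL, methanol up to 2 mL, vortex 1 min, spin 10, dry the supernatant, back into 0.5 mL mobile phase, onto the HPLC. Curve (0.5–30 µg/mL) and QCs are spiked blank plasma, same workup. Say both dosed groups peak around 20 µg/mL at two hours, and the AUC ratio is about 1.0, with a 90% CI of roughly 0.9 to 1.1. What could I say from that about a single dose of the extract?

Let's start in the tube, where we have 0.5 mL of plasma brought to 2 mL, mostly with methanol. Could the protein pellet take much of the drug or internal standard with it? Metformin barely binds plasma proteins, and both compounds dissolve readily in aqueous methanol, so we expect modest losses, mainly in liquid trapped in the pellet. Our standards and QCs are plasma given the same workup, so those losses are calibrated out. With a peak forty times the lowest standard, we also have sensitivity to spare over the part of the curve that supplies most of the AUC.

To hide a real interaction, the extract would have to shift metformin recovery relative to guaiphenesin by roughly 20% or more, and in just the direction and amount needed to cancel it. A single oral dose is very unlikely to alter plasma that much.

Now we look at the interval. A 90% CI of 0.9 to 1.1 sits comfortably inside the conventional 0.80 to 1.25 limits, so we have positive evidence of equivalent exposure.

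We could say that a single 500 mg/kg dose of this extract had no meaningful effect on total plasma exposure to 300 mg/kg oral metformin in these rats, with the data compatible with about a 10% change either way. Peak concentration and timing also look similar, although formal Cmax equivalence needs its own interval. That conclusion doesn't extend to repeated extract dosing or to glucose lowering.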